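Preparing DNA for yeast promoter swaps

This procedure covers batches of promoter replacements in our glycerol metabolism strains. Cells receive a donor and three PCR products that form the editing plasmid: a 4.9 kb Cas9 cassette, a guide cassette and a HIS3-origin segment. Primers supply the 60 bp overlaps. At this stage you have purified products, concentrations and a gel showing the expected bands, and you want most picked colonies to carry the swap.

1. Re-amplify each diluted plasmid fragment with approximately 20-base primers matching its outermost bases. Long products can lack overlaps without visibly shifting on the gel. Never use the tailed primers, which recreate those overlaps.
2. Include water and a verified assembled plasmid as controls. These expose contamination and a faulty assay, respectively.
3. Reject fragments that fail when the plasmid works, because yeast can omit them and still grow without histidine. Passing means only that some ends are complete.
4. Change polymerase for rejected fragments, trying PrimeSTAR GXL on the original template, then retest. This step matters most, since absent overlaps can waste more colonies than copying errors.
5. Transform about 50 fmol of each accepted fragment and 500–1000 ng of donor. Molar amounts keep the plasmid parts balanced.
6. Record the proportion edited, and check every junction in unedited colonies to locate missing parts. Our rationale has only narrow support, so these records are your check on it.
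7. Sequence plasmids before reuse, because the end test does not screen for mutations.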